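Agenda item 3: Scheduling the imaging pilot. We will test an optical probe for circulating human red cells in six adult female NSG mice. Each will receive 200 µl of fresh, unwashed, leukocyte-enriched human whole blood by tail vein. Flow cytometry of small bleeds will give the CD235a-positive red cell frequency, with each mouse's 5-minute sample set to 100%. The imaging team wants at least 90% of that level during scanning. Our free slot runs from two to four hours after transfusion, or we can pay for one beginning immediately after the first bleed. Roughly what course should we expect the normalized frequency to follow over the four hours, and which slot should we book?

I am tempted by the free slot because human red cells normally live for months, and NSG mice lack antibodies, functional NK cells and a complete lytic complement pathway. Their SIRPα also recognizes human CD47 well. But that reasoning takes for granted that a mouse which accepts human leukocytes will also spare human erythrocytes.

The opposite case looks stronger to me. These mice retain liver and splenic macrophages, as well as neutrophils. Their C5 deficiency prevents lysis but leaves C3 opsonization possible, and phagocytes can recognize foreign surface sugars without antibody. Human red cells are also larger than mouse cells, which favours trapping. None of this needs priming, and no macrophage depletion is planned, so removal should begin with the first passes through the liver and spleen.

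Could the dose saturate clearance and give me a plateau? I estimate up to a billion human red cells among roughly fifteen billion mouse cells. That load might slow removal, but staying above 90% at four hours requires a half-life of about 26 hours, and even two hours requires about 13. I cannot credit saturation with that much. But must a cell that leaves the blood be gone for good? My half-life arithmetic assumes so, yet I have lumped trapping together with destruction. A trapped cell can come loose, and unwashed blood rich in leukocytes might encourage temporary sticking. If much of that occurs before five minutes, I would be setting 100% at a low point, and later readings could increase even while phagocytes were at work.

I can get as far as that possibility by argument, but no further. Which process dominates is something only experiment can reveal, and with this preparation the frequency has been found to go up over the first few hours. Washing or removing leukocytes weakens the effect. That knowledge has a narrow base, and release from trapping is an interpretation, so I would forecast the direction without naming a peak.

I would book the free slot, expecting a rise from the five-minute baseline to somewhere above 100% at two to four hours. Because the rebound varies and could disappoint in a given mouse, I would add one bleed at scanning to document the level.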